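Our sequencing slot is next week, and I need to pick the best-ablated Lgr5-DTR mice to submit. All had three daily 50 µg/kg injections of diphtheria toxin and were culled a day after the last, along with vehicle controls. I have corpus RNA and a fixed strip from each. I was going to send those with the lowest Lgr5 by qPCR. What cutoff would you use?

Choose them from the fixed strips. Remaining gland and isthmus cells seem to boost Lgr5, so a thoroughly ablated mouse can match controls by qPCR and still show in situ signal.

Immunostain for gastric intrinsic factor (GIF), count chief cells in well-oriented glands, and rank mice by 1 − (GIF+ cells per gland ÷ vehicle average). Submit those with almost no basal GIF+ cells, taking 80–90% depletion as an unvalidated starting cutoff. Findings on Lgr5 here are scant and inconsistent between groups, so check whether yours tracks the counts.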